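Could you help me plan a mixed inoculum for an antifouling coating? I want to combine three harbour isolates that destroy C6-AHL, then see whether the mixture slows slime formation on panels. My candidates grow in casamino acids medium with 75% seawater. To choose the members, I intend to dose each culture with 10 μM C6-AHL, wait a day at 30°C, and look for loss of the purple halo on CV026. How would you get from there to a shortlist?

Change the selection step first. A day in your medium can eliminate the halo even without cells, so inactive strains could end up in your coating.

Grow the candidates as usual for 24 hours, spin them down, and discard the broth. Take each pellet up in 0.5 mL of 1× phosphate-buffered saline (PBS) with 10 μM C6-AHL. After overnight shaking at 30°C, assay the supernatants on CV026. Accept the run only if identically treated, cell-free PBS with AHL produces a strong halo. Confirm the strains that remove it, and build your mixture from them.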